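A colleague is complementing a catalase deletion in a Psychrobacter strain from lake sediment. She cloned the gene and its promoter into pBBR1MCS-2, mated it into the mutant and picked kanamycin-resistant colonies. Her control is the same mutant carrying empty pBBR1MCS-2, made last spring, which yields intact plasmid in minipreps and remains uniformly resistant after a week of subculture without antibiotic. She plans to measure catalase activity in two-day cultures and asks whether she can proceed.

She can proceed with the construct she has. Vector choice becomes a concern when pBBR1 is going into an untested Psychrobacter strain, where it may arrive by conjugation and then fail to replicate. Results are mixed between laboratories, so a new recipient calls for a native-replicon shuttle and an empty-vector check. Her control already provides that check. This very mutant yields intact pBBR1MCS-2 and keeps it without selection for longer than her assay lasts. Changing backbones would gain her nothing.

The remaining work is ordinary complementation.

1. Streak several transconjugants to single colonies on selective medium, and confirm that they are free of the E. coli donor, whose own catalase would distort the readings.
2. Confirm the chromosomal deletion by PCR with primers outside the cloned region. Recover the plasmid and sequence the insert, including its promoter.
3. Introduce the empty vector into the parent strain, so that the parent, mutant and complemented mutant all carry the same backbone.
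4. Grow at least three independent cultures of each under identical conditions, and harvest them at the same growth phase.
5. Prepare cleared lysates, measure their protein content and follow hydrogen peroxide breakdown at 240 nm. Subtract the rate in a blank without lysate, then divide each initial rate by the amount of protein added.
6. Compare the complemented mutant with both empty-vector strains, reporting the variation among cultures.

If activity returns toward the parental level while the empty-vector mutant stays low, she can attribute the defect to the deleted gene. Activity above the parental level could simply reflect the extra gene copies. If activity stays low, she should check expression of the insert and possible effects of the deletion on neighbouring genes.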